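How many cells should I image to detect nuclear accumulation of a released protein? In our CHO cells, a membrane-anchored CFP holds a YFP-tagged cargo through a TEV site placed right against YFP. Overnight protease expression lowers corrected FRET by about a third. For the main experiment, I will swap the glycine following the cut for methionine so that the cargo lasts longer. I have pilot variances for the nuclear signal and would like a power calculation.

Most people would calculate power assuming full release, but your FRET implies that about two thirds remains tethered. Folded YFP probably hinders the protease, and methionine, despite its tolerance in vitro, could reduce release to a few percent. Fix that before choosing a sample size. Leave glycine in place and separate the site from YFP with a charged spacer of around ten residues, which can give nearly full release and preserve the product. This is unproven for your cargo, so verify near-zero FRET and retained YFP, then calculate power from that pilot.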